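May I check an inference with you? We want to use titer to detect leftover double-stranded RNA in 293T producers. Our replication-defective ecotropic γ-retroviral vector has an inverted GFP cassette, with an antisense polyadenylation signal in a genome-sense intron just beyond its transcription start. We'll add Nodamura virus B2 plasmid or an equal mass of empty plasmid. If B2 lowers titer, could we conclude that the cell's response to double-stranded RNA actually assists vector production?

Most referees would ask whether the extra DNA simply burdens the transfection, but your empty plasmid covers that.

The weak point is that you would be applying an inhibitor where its intended target has largely been eliminated. Under those conditions, any change may come from the inhibitor's other activities, which its useful action ordinarily masks.

Your intron terminates the antisense transcript before it can form much duplex with the genome, leaving B2 little response to suppress. A fall in titer is what I'd expect from this combination anyway, although the evidence is modest. B2 may attach to folded or dimerizing stretches of the vector genome and hinder packaging. That explanation is unproven, but your experiment can't exclude it, so you could be crediting a cellular pathway that was never switched on.

You could conclude only that B2 costs titer in this construct. Establish even that with at least three paired preparations, read at under 20% positive cells. Check that the producers are nearly dark, as they should be if termination works, and include an intron-free inverted vector, which the same B2 plasmid should partly rescue. For routine stocks of the intron vector, omit B2. If those remain well short of a million transducing units per mL, investigate splice sites flanking the packaging signal, which could be diverting the genome into wrongly spliced forms.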